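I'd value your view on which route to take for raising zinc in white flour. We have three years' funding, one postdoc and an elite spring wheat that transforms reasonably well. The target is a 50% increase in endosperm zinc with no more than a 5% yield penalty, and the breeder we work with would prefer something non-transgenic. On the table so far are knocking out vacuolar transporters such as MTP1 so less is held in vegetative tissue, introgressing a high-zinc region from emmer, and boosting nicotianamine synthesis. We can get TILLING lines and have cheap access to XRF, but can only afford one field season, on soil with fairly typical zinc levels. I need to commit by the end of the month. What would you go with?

I'd lead with nicotianamine synthase overexpression and run the emmer cross as a small non-transgenic fallback. Only the former has a good prospect of reaching 50% in three years, so ask the breeder now whether the target or the non-GM status matters more.

- Expressing rice NAS2 in wheat raises zinc in grain and white flour and can perform well in the field, though 50% isn't assured. Make about 20 events and advance three single-copy lines with their null segregants.
- The emmer region, if it is Gpc-B1, typically adds nearer 10% to grain zinc and hastens senescence. Check that your variety doesn't already carry the functional allele.
- I wouldn't build the project on MTP1. Unlike rice, wheat triple knockouts can be completely sterile at ordinary soil zinc levels, because zinc normally held in the nodes poisons the flowers. Stacking and cleaning up TILLING alleles could also take two years. Partial knockouts stay fertile but may gain grain zinc only when zinc is added, so they merit a side experiment at most, checked in your variety and soil.

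Transform in year one, select and bulk in year two, and trial in year three with at least four replicates, applying early for the GM permit. Screen by XRF but confirm on milled flour by ICP, because whole-grain gains may sit in the bran. One season will only give a provisional answer on a 5% yield penalty.

If GM is ruled out, combine emmer or high-zinc CIMMYT parents with foliar zinc during early grain filling.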